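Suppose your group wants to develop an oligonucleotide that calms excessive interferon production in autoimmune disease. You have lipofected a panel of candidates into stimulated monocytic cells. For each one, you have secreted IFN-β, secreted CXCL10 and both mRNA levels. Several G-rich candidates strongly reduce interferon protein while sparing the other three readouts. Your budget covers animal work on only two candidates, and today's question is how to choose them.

Measure translation and viability before you rank anything. If you reward low interferon and preserved CXCL10, you may select your most damaging candidates. Transfected G-rich DNA can shut down most protein synthesis in monocytes while CXCL10 escapes.

Begin by pairing each candidate with an equal mass of a control whose terminal guanines are replaced by thymines. Stimulate both, include untreated cells, and test several batches, since some also lower interferon mRNA and CXCL10.

The deciding experiment is polysome profiling. Around eight hours after transfection, add 100 µg/ml cycloheximide and run cytosolic lysate through a 10–50% sucrose gradient, following absorbance at 254 nm. Disappearing polysomes mean global shutdown. Take about four fractions, spike each with equal foreign RNA, extract, and perform RT-qPCR. For each transcript, compute 2^(Ct_spike − Ct_target) in every fraction and divide by the total. When IFNB1 slides toward light fractions and CXCL10 toward heavy ones, the apparent selectivity reflects CXCL10 escaping.

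Without gradients, give a ten-minute pulse of 1 µg/ml puromycin at about six hours, then compare a puromycin immunoblot with total protein staining. That tells you only about global translation.

Next, check the alternatives. Look for interferon retained in lysates, using brefeldin A as the positive control. Complex stimulus and candidate separately to test delivery. Add cycloheximide at several times during stimulation. If both cytokines fall similarly, an early start is unlikely to explain the surviving CXCL10.

Do not clear a candidate because eIF2α and S6 phosphorylation are unchanged, or because caspase inhibition restores interferon. Extra mRNA can produce that rescue while translation stays impaired.

Advance only candidates that preserve translation and viability, and examine their effects on secretion, protein stability and the assay. The direct evidence for shutdown comes from THP-1 cells, and TLR-driven interferon from plasmacytoid dendritic cells is spared, so confirm your choice in the intended target cells.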